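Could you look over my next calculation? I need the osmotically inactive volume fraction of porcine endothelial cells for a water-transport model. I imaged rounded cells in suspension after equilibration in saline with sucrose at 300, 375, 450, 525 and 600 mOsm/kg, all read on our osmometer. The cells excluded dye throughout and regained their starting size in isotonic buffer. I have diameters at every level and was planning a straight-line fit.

Injury at a given osmolality can depend on the solute, so survival limits call for matched sucrose and NaCl series. Sucrose may be worse for attached endothelium, though labs differ and you should check that if you later measure tolerance.

You are measuring reversible volume changes in intact cells at verified osmolalities, so go ahead. Convert diameters using V = πd³/6, divide by isotonic volume, and regress against 300 divided by osmolality. Check that the plot is linear, then report the intercept, with its confidence interval, as the inactive fraction.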